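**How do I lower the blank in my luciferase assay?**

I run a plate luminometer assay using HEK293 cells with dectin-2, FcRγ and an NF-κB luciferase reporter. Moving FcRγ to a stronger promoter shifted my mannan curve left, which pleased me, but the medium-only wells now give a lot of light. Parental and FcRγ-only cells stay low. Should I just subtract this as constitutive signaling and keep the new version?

Your blank rose with the adaptor but still requires the lectin. Dectin-2 binds high-mannose glycans, which your cells carry, so the extra FcRγ has probably made recognition of the culture itself visible. Subtraction would hide that stimulation.

Grow parallel cultures for about 48 hours in ordinary medium, 25 mM mannose or 25 mM galactose. Keep those conditions through a 16-hour mock stimulation, then read. Mannose competes without clustering the receptor, galactose controls for added sugar, and the wait lets existing reporter decay. Check viable cell numbers and an unrelated response, since metabolic effects can also dim luciferase.

A drop with mannose alone supports glycan recognition, although leftover light need not be constitutive. This explanation has little direct testing across hosts, so let your controls decide.

Before keeping the new version, compare both across nine or ten doses with plenty of replicates. Calculate the variance of the dose means and the mean variance within doses. If only the latter grew, your lower EC50 came with worse discrimination. These figures describe wells, so they cannot give single-cell information capacity.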